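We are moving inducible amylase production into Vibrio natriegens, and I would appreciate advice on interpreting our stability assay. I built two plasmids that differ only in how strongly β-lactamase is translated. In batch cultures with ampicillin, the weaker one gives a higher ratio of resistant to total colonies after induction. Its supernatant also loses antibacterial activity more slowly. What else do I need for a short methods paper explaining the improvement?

You mainly need to learn whether the improvement requires ampicillin at all. Your edit changed both the lifetime of the drug and the cost of carrying the plasmid. In induced E. coli T7 cultures, such an edit can help just as much in plain medium. Whether that extends to your host is uncertain.

Set up eight conditions by crossing the two plasmids with ampicillin present or absent and inducer present or absent. Establish a plate concentration that stops your untransformed strain yet fully recovers both transformants. Measure your colony ratio when you induce, at intervals of a few hours, and overnight, since a late sample alone may find both cultures overrun.

Next, compute the weak construct's ratio minus the strong construct's for each medium. Matching differences mean that the benefit is independent of selection, with lower marker burden as the probable but undemonstrated cause. A smaller difference without ampicillin gives selection a role.

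Finally, time directly how long the supernatant remains inhibitory to your strain. Extrapolating from a half-life can misjudge how much of production was under selection.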